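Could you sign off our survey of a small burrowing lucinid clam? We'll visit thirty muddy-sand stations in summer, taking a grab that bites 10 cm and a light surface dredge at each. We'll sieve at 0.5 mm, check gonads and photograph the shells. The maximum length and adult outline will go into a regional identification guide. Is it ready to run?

Look first at the reach of your two gears, since both favour the most accessible part of the population. Measurements restricted in the same way tend to concur whether or not they represent the whole. In leaves, a narrow X-ray beam reads metal chemistry only where metal is fairly plentiful. Hotspots and supposed background can therefore match, while dilute tissue, possibly quite different, goes unread.

Your unread portion is the deeper sediment. In deep-sea thyasirids, shallow or small samples can miss larger, differently shaped adults at every station, possibly through deep burial, rarity or patchiness. For your lucinid this is only a suspicion, but the guide could understate its size and leave big individuals unrecognisable.

Many small clams, even ripe ones, won't establish full-grown size or form. Add large-volume samples from a deep-digging dredge or suction sampler, record penetration and area, and tabulate lengths by gear. Match unfamiliar large shells by larval shell characters or DNA. If the species really is small, these samples should give the same upper limit. If you can't take them, print "to X mm in the material examined; full-grown size and form unconfirmed".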